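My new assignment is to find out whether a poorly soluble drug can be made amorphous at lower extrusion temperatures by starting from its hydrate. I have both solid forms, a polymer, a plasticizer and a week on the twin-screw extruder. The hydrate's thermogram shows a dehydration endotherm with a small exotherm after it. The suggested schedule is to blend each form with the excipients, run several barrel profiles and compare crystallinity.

What will a hydrate particle experience on that schedule? It warms, loses water, probably becomes disordered, and then recrystallizes while the polymer is still too stiff to absorb it. Both arms could end up testing anhydrous crystals, and I would wrongly dismiss the hydrate.

So I need two feeders. Excipients go in first and pass through two hot kneading blocks. I then bring the melt down into the dehydration range, safely under the exotherm, and verify that with a probe. It must contain enough plasticizer to stay around 1,000–10,000 Pa·s. Only then does the drug enter, with a 90° kneading block immediately beyond its port and cool conveying to the die.

I'll protect the hydrate from drying and set its feeder to dry throughput times drug fraction, divided by one minus its water fraction. Ten percent loading seems a sensible start.

The anhydrous form gets the same treatment, and I'll search both strands between crossed polarizers. With precedent for just one drug and matrix, that control is essential. Even a clean strand won't establish water content, dissolution or stability.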